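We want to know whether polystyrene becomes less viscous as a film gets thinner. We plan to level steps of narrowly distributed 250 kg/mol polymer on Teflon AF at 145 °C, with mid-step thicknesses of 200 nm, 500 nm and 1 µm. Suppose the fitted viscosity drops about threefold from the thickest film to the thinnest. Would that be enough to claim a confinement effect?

A step broadens because its curvature creates pressure differences that push melt sideways. The profile records the total flow, which includes both shearing within the film and sliding along the substrate. Polystyrene slides on Teflon AF even during slow levelling, and a no-slip fit counts that extra flow as lower viscosity.

For shallow steps, theory predicts an apparent viscosity of η/(1 + 3b/h₀), where b is the slip length and h₀ is your mid-step thickness. Above about 100 kg/mol, b is near 350 nm and is insensitive to thickness. The divisor is therefore roughly two at 1 µm, three at 500 nm and six at 200 nm. Slip alone would produce your threefold trend with no change in viscosity.

Here is how to separate them.

1. Plan with b ≈ 350 nm, first trying the no-slip annealing times divided by those factors. Avoid dewetting slip lengths, which come from much faster flow with a moving contact line and are far larger for long chains.
2. At each thickness, anneal an identical film on uncoated silicon beside the coated sample. This is the essential addition, because a single profile cannot reliably tell slip from reduced viscosity.
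3. Fit each silicon profile with b = 0 to obtain v, the surface tension divided by viscosity.
4. Fix that v and the measured thicknesses, and fit only b to its partner using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].
5. Confirm that late profiles collapse against x/t^(1/4), and compare v and b across thicknesses.

The equation assumes b is much smaller than h. Your thinner films stretch that assumption, but an intermediate-slip treatment raises b by only about 30% at worst.

A steady v on silicon and a roughly constant b would mean that slip accounts for the trend. Judge confinement from the silicon series, and make no such claim from no-slip fits on Teflon AF.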